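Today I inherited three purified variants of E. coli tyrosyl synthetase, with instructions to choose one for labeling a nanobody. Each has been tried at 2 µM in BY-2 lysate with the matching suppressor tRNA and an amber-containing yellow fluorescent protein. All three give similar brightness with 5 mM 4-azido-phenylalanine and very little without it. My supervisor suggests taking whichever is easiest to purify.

I cannot yet say that any of them works. Their shared brightness might come from tobacco enzymes charging the suppressor with the azide, which would be equally dependent on analogue. That mechanism is only an inference, but I can measure the lysate's output.

Tomorrow I will split one mix, including tRNA and azide, among the three variants and buffer alone, in replicate. Each score will be (variant − buffer)/amber-free reporter, using blank-corrected readings. Only a variant reliably above buffer qualifies. One that ties could be inactive or hidden by host activity.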